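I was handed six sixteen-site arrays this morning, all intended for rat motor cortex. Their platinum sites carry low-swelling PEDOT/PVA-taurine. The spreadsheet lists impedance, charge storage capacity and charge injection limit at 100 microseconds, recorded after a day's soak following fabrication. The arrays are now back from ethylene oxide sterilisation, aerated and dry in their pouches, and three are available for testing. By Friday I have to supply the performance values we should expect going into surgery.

I need to rehydrate the three test arrays fully and measure their injection limit again. It has probably dropped with drying and sterilisation, so copying the spreadsheet could permit too much charge. A quick storage capacity check would not reassure me, since that can look normal at first.

I'll reproduce the original conditions, with 24 hours in buffered saline and charge-balanced biphasic pulses at 100 microseconds per phase. I'll turn up the current until the last cathodic voltage, less the access step, is −0.6 V against Ag/AgCl. Charge per phase over geometric area gives my limit. I'll repeat the other two measurements as well.

Next I'll average sites within each array and take its new-to-old ratio. Friday's values and tolerances will come from the new readings, as will the reference for any agarose insertion test.

I can't predict the loss from the little evidence available, and I can't blame the gas without drying-only controls. I'll request those for the next batch and schedule a polarisation check after implantation.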